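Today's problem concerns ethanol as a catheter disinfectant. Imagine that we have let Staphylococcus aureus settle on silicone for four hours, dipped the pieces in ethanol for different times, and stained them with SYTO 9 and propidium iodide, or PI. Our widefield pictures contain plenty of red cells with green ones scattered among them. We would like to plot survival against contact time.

First, find out whether those green cells are hollow. Take treated pieces, along with untreated and killed controls, to a structured illumination microscope and view one channel at a time.

Why the green ones? SYTO 9 sticks to the periphery as well as to nucleic acids, and PI leaves that peripheral dye in place. When a damaged cell has apparently shed its nucleic acids, nothing turns red, but the rim still shines. Our widefield pictures smear that rim into a dot that we would call alive.

Now make three piles: filled green cells without PI, cells with red centres, and empty green rings. Divide the first pile by all three to get the intact fraction. If one green cell in five is a ring, the simple count runs 1.25 times too high. Measure that share at every contact time, because the evidence is narrow and other labs have had mixed results.

If widefield is all you have, label green "maximum survival" and red "minimum damage". Even those labels fail if extracellular nucleic acids give many intact cells red jackets. And before calling anything a survival curve, count colonies.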